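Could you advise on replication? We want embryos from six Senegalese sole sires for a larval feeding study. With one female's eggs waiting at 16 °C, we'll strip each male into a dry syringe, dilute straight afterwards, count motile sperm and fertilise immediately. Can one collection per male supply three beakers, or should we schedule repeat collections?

One collection will do if it holds enough motile sperm. I did pause over the dry syringe, because an unprotected sample keeps changing for as long as it waits. Sole milt nearly always carries urine, which probably activates the sperm early, and minutes undiluted reduce both motility and storage life.

However, you are diluting promptly and fertilising on the spot, and milt used that way can still fertilise well. You need no storage life, and your count reflects the sperm you actually have.

Collect as planned. Multiply diluted volume by concentration and motile fraction, and allow about 1,600 motile sperm per viable egg, a guide based on limited evidence. Split each collection among three beakers, and treat those as replicates within a sire.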